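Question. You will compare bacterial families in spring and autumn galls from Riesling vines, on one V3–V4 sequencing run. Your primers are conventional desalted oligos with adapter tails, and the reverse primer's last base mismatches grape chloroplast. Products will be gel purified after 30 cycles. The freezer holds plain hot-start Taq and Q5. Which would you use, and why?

Model answer. Taq's higher error rate is the familiar objection, but scattered substitutions rarely change a family assignment. More important is that this design works by making copying stall on one template. A stall caused by mispairing lasts only if nothing can remove the offending base, and an enzyme with an editing function can do exactly that.

Q5 has such a function, whereas Taq lacks it. With Q5, the primer is liable to be shortened on chloroplast DNA and then extended. Host reads would consume most of the run, and seasonal shifts in scarcer families could go undetected. Experience is mixed on this point: the editing is known from other primers, and one proofreading mix is an unexplained exception in galls.

I would choose Taq, because a lone terminal mismatch can suppress chloroplast almost completely when it is left in place. To use Q5, I would first replace the primer with one carrying a phosphorothioate bond between its last two bases. Either way, I would sequence a few extracts from each season with this primer and with standard 785R, looking for near-total loss of chloroplast. Only that result would justify provisionally expecting 30–90% bacterial reads, the balance being largely mitochondrial.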